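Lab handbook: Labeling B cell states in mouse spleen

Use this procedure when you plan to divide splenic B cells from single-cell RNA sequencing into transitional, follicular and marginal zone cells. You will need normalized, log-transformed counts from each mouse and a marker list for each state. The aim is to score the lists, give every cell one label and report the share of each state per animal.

1. Combine all mice before scoring, so that every cell is measured against the same control genes. Pooling reduces shifts from sequencing chemistry, though it may or may not improve labels.

2. Rank genes by mean expression across the combined cells. Drop markers among the top 50, because they lack suitable controls.

3. For each remaining marker, select 100 neighboring genes outside its list whose average expression most closely matches its own. This is Adjusted Neighborhood Scoring (ANS), and the matching is the step that counts most. Seurat and SCANPY instead draw controls from expression bins. The top bin is so wide that, in human blood cells, genes near its top score too high and those near its bottom too low. Each list acquires its own offset, and one can win across several related states even when the lists share no genes.

4. In each cell, subtract the mean of each marker's controls from that marker's expression. Average the differences within each list, and assign the state with the highest score.

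5. Identify some cells independently, for example by surface antibody tags. Average every signature across all cells and within those groups. Each group's own signature should win. Unequal overall means with one winner everywhere suggest that the scores are not comparable.

6. If states remain confused, review the lists, since no scoring method makes up for poorly specific markers.

Is ANS certain to work in mice? No. It usually labels related human states more accurately, but that advantage has not been established in other species, with lists borrowed from independent studies, or when a scored state is absent. Step 5 is how you find out for your animals. Start with ANS on the pooled mice, and complete that check before reporting proportions.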